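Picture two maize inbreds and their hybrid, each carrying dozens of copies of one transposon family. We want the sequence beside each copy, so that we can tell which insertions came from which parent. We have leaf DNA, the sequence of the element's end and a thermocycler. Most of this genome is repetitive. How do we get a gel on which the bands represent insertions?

Give two primers the same tail. One faces out of the element. The other, the walker, ends in ten degenerate bases and a six-base palindrome. Run twenty cycles annealing at 72°C, then just two at 60°C. Dilute 25-fold and run about 26 cycles with the tail primer.

Now, you will object that walker sites are everywhere, so products with walkers at both ends should bury ours. But a site counts only if it gets primed, and each walker variant is present at about half a picomolar. Our flanks, already copied in the hot cycles, need one lucky event. Background needs two. If the chance were one in a thousand, a hundredfold excess of background sites would become a tenfold deficit in products.

So expect sharp bands to be junctions, and guard that cool cycle count above all. Never exceed five. The explanation is inferred, and support comes from one laboratory, so check that each primer alone gives no bands, that cloned bands continue through the element's end, and that the hybrid shows its parents' bands.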